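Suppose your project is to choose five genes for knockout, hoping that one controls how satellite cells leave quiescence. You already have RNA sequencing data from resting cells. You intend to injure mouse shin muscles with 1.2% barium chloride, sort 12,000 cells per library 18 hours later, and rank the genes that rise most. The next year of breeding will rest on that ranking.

Now, your gene list starts taking shape when you fill the syringe. Many of you would draw up 50 µL, because it damages the whole muscle and the muscle heals beautifully. But that much kills most satellite cells, and those left divide late. You would be sequencing a small, delayed remnant, so genes that prepare a cell for division could slip down your ranking. Good healing gives no warning, because proliferation catches up by about day four.

So draw up 10 µL, for every animal. You will still lose around half the cells, which means you need a pilot with uninjured controls. Divide the cells you need by a cautious yield. If you budget 1,800 per muscle, 12,000 cells means seven muscles per library.

Also cut sections at several levels. Any patch you missed contributes resting cells and flattens your expression changes, and your first remedy is better needle placement.

Is ten the ideal volume? That hasn't been established. And remember, when you choose your five genes, that you have heard only from survivors.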